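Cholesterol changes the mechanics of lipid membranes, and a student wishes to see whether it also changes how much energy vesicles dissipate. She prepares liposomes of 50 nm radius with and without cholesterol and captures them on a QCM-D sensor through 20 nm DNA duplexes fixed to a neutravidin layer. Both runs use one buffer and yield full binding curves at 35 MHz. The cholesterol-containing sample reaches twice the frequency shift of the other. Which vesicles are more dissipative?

The comparison must first allow for unequal binding. Vesicles held above a surface interact through the liquid even when sparse, so ΔD grows roughly as coverage^0.85 while |Δf| stays proportional to coverage. Doubling the bound amount thus lowers ΔD/|Δf| by about 10%, which the student could mistake for stiffening. Linear extrapolation to zero preserves most of this bias, because the ratio never levels off in the measurable range.

The quantity to compare is the prefactor a in ΔD = a|Δf|^0.85. Zero both signals just before vesicle capture, discard readings close to noise or drift, and bin the rest so that the plateau does not dominate. Confirm that log ΔD against log |Δf| is straight, with a slope near 0.85, for both samples. Then calculate

a = exp[mean(ln ΔD − 0.85 ln |Δf|)].

Check that a holds steady over the range both runs share, and quote it with its exponent, units and range. The larger prefactor identifies the more dissipative vesicles. Should the slopes disagree, compare ΔD at equal |Δf| instead.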